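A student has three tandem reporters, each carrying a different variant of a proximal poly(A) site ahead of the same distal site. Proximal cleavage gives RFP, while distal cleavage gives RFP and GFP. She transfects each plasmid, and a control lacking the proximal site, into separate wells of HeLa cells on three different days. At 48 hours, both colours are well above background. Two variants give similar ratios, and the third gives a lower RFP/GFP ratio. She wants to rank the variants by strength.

**Question 1. When can a transient poly(A)-site reporter give misleadingly similar readings?**

It can do so when the comparison is between cell lines. Lines whose endogenous genes differ in site choice may process a transfected plasmid much alike. Integrating the reporter with piggyBac can bring that difference back, although the reason is not established.

**Question 2. Does this student need to integrate her constructs?**

She does not, because every construct went into HeLa cells. Her comparison is between sites in a single cellular background, and transient transfection is adequate for that. Two weeks of selection would address a problem that her design does not have.

**Question 3. How should she produce the ranking?**

She should gate on RFP-positive cells, find the median log2(RFP/GFP) for each well, and subtract the value of that day's control. She should then average the three days for each variant and report the spread. Higher values indicate stronger proximal sites. If the pattern holds across days, the third variant is weakest, and the other two are indistinguishable at this assay's precision.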